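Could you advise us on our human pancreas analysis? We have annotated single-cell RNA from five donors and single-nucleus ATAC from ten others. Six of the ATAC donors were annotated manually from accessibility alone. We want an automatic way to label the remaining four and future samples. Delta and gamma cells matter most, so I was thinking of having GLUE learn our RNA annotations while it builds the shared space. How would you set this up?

Your two datasets arise from different cells, with transcripts counted in one set and accessible DNA in the other. GLUE has to infer their correspondence through peak–gene relationships. Teaching it to classify RNA cells can sharpen their clusters without improving that correspondence. Such supervision seldom helps integration methods, and for GLUE I would expect lower accuracy, including on shared endocrine types.

Build your baseline from counts with no label loss. Then train a 30-nearest-neighbor classifier on the RNA coordinates and predict the ATAC identities.

Your six annotated donors let you check whether pancreas is an exception. Add λ times the RNA cross-entropy to GLUE's loss, keeping the neighbor classifier and a set of seeds constant. Select λ using three donors, and compare it against λ = 0 in the other three. Use balanced accuracy, the average of the shared types' ATAC recalls, so that delta and gamma cells count as much as beta cells. Unless the improvement exceeds the differences among repeated runs, label your remaining donors with the baseline.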